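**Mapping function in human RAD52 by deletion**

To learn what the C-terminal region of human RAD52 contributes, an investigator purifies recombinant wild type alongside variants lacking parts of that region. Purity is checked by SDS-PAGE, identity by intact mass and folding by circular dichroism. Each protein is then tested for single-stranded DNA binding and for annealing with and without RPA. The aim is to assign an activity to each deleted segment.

Each measurement reflects every assembly in the tube. RAD52 can form open rings of ten or fewer subunits and closed rings of eleven, which look identical in all three quality checks. Closed rings can bind ssDNA roughly tenfold more weakly and lack stimulation by RPA. Because C-terminal deletions can favor closure, a variant may seem defective although its open rings work normally.

Findings differ between laboratories, and some preparations contain only closed rings, so examine each of yours. Run a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, using a 0.2–0.6 M NaCl gradient. Open rings elute first, but deletions alter charge, so identify the peaks by electron microscopy class averages. Where both forms occur, report the open peak's share of the total area and gel-filter each pool separately.

Then compare open with open at equal ring concentrations, counting ten subunits per ring. A defect that vanishes points to control of ring opening. One that remains suggests an additional role, which needs a direct binding test.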